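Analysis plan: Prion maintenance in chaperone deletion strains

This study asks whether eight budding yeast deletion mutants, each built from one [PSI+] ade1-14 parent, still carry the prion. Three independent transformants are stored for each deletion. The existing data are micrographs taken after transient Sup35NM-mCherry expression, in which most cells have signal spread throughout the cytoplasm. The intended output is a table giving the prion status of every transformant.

Existing images. Diffuse mCherry results will be coded as undetermined. This reporter misses aggregates often enough to misclassify entire [PSI+] strains, so it could falsely implicate a chaperone in maintenance. Soluble fluorescent fragments are the likely, though unconfirmed, explanation.

Primary measurement. Every transformant will be reassayed with Sup35NM-GFP. Each batch will include the verified parent and a [psi-][pin-] strain carrying that plasmid. All cultures will receive 50 µM copper sulfate for the briefest period that yields unambiguous foci in the parent.

Batch acceptance. If the parent remains diffuse, no negative calls will be made, and the batch will be repeated.

Scoring. We will calculate cells with foci divided by fluorescent cells counted, and provisionally assign the status of the control each transformant resembles. Intermediate values will remain unresolved. Rings and rods will be reported separately because they suggest newly induced aggregation.

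Confirmation. Final calls will require agreement with semi-denaturing agarose electrophoresis for SDS-resistant Sup35. For discordant transformants, we will also test whether any ade1-14 suppression is lost after three passages on 4 mM guanidine hydrochloride.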